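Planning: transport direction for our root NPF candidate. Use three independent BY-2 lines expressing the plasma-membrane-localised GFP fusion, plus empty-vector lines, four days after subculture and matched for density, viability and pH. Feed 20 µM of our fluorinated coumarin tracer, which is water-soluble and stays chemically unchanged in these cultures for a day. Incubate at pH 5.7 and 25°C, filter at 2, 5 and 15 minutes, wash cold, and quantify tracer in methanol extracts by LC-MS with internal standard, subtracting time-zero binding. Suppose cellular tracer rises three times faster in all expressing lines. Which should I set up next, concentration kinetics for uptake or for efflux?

I am adding tracer outside the cells and measuring how quickly it appears inside, so an exporter at the plasma membrane should lower accumulation. A threefold faster rise points the other way. Before choosing, I need to ask whether anything besides inward transport could plausibly produce it in all three lines.

Trapping is the first candidate, because a fluorinated coumarin with a free hydroxyl could behave as a weak acid, diffusing in at pH 5.7 and staying as the anion in the cytosol. But that would happen in the empty-vector cells too, and the cultures are matched for pH, density and viability. Trapping could supply a shared background, while a threefold difference in early rate would require a substantial physiological change that I have no reason to suspect. Metabolism would ordinarily worry me more, since tobacco cells readily glucosylate coumarins and LC-MS of the parent would miss the conjugates. This tracer, though, survives unchanged in these cultures for a day, and I only need fifteen minutes.

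Could I be measuring tracer stuck to the walls or to the extra protein? The cold wash and time-zero subtraction deal with rapid surface binding and carried-over medium, and neither should generate a steeper slope across successive samples. The GFP cannot contribute signal, because I am detecting by mass with an internal standard.

That leaves an exporter stranded on an internal membrane, loading the vacuole and so resembling an importer. My fusion is at the plasma membrane, however, and the difference emerges within minutes in independent lines, which fits entry across that membrane and also argues against an insertion effect. Some NPF proteins can run in either direction under suitable gradients, but this acidic exterior resembles the root apoplast, so I am already testing the relevant orientation.

I would be confident reading this result as import of the tracer. I will set up concentration kinetics for uptake, fitting the initial rates above the empty-vector background under the same conditions.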